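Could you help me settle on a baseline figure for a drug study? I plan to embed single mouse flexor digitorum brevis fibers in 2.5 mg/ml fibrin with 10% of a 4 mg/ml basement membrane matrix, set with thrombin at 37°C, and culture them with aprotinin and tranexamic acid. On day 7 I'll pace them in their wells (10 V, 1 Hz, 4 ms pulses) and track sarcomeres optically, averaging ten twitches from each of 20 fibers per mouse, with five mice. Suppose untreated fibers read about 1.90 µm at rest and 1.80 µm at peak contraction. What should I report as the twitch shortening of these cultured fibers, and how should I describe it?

Optical sarcomere tracking is standard for isolated cardiomyocytes, and it relies on clear striations, a cell that stays in focus and a light mechanical load. These short, straight fibers are well striated, and embedding steadies them, so my main question is whether the gel resists them appreciably.

As a rough estimate, a fiber 30 µm across can generate tens of micronewtons in a twitch. If it is 500 µm long and shortens by 5%, each end moves about 13 µm. Dilute fibrin, with a modulus of roughly a few hundred pascals, would resist with around a micronewton. The gel would need to be about ten times stiffer to matter much, and 0.4 mg/ml of basement membrane matrix is unlikely to achieve that. A resting length of 1.90 µm also fits a nearly slack fiber.

I would report 0.10 µm per sarcomere, or about 5.3% of resting length, calculated per fiber and summarized across the five mouse means. I would describe it as peak twitch sarcomere shortening of untreated, fibrin-embedded flexor digitorum brevis fibers on day 7, paced at 1 Hz, giving the gel composition and recording temperature. That is a sound baseline for drug-treated fibers cultured the same way.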